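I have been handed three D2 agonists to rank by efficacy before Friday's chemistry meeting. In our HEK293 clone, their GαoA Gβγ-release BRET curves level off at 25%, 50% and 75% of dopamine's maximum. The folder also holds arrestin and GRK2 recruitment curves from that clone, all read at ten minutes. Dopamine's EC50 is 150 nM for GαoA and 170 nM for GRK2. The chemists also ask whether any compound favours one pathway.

My instinct is to rank by plateau. That goes wrong when spare receptors let weak activation saturate the sensor, as can happen with D2 and GαoA. Dopamine is then tens of times more potent at GαoA than in recruitment assays, and even feeble agonists reach 95–100%.

Here dopamine's two EC50 values are practically equal, so that amplification is absent. The well-separated plateaus agree. I can rank them as usual, with the 75% compound first and the 25% compound last, and I need no replacement assay.

I will still make the routine checks. Each titration should extend to about 10 µM, each maximum should be fitted freely, and replicate uncertainty should be small enough to support the order. The read times already match, which matters because binding kinetics can mimic bias. I will confirm that GRK2 levels were constant across the arrestin plates, since extra GRK2 increases recruitment.

Pathway preference needs its usual calculation. I will fit each pathway globally to the operational model:

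Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists share the system maximum Em and slope n. I will subtract dopamine's log(τ/KA) from each compound's value, then compare those differences between pathways. Only a significant difference counts as bias, and I would check it against a second G protein, such as Gαi1. An undetectable arrestin response leaves bias unquantified.

Laboratories get mixed results with this sensor, and expression and timing matter. Anyone repeating this in another clone should recheck dopamine's potency and see whether aripiprazole gives a partial response. For our clone, Friday's slide will show the plateau ranking as it stands.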